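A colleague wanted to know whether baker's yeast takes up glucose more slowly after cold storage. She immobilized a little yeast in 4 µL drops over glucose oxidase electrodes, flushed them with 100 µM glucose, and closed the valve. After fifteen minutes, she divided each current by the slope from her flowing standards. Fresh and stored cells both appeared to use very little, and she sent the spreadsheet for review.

These readings cannot yet establish low uptake. The sensor responds to hydrogen peroxide made by its enzyme, and with the valve closed, lingering peroxide can hold the signal up while sugar disappears.

She should add a hydrogel-coated electrode lacking enzyme and run yeast-free drops under identical conditions, with calibrations on either side. Her arithmetic is reasonable if that electrode stays nearly silent and the blanks read true after evaporation is considered.

A sizable peroxide signal calls for recordings lasting hours. She should multiply background-subtracted current by the fraction of drop volume remaining, then fit a·exp(−kP·t) + c·exp(−kt). A separate stopped-flow run containing only peroxide supplies the clearance rate kP, leaving k as glucose depletion. Subtracting the sensor's own consumption gives the yeast's rate constant. For a thin coating, that correction is roughly the calibration slope divided by the product of Faraday's constant and starting volume.

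This treatment presumes good mixing and first-order uptake. It also omits peroxide destruction by cells, and yeast contains catalase, so she should confirm any storage effect by assaying the leftover glucose.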